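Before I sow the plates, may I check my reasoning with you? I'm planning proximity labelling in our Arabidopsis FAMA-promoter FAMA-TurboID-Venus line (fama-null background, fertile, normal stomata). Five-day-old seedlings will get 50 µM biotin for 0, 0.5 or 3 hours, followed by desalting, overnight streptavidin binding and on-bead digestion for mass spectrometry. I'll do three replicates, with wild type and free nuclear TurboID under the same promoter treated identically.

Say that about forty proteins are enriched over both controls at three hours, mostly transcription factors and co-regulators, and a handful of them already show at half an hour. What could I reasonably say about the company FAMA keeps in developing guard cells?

A ligase and fluorophore totalling roughly 60 kDa could obstruct FAMA's contacts. However, fama-null plants fail to make mature guard cells and are sterile, so fertility and normal stomata show that the fusion does FAMA's essential work. A dispensable contact might be lost, but a largely artificial set of partners is unlikely.

Free biotin could exhaust the beads. A gram of seedlings equilibrated at 50 µM holds roughly 50 nmol, perhaps more with active uptake, against a few nanomoles of capacity in a generous bead aliquot. Desalting that removes roughly 95 to 99% leaves about 0.5 to 2.5 nmol, while biotinylated protein probably contributes well under a nanomole. The planned desalting therefore addresses the problem, given ample beads, and remaining competition would mainly cost sensitivity.

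Timing affects the interpretation more. TurboID labels within minutes over roughly 10 nm, while proteins cross a nucleus in seconds, so three hours allows many passing encounters. Free nuclear TurboID in the same cells accounts for much of that background. Guard cell differentiation takes many hours to days, so even the longer pulse samples the existing population of FAMA-expressing cells without following a developmental sequence. Growth from a handful of hits to forty is consistent with label accumulating above the detection threshold.

The forty proteins can reasonably be described as candidate partners and neighbours of functional FAMA, and their identities support its working among transcription factors and co-regulators in developing guard cells. The half-hour hits are the best first candidates for close or frequent association, although abundance and accessible lysines also favour early detection. The later hits need not be recruited later. Direct binding, or membership of a single complex, would require separate evidence, and the plates can be sown as planned.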